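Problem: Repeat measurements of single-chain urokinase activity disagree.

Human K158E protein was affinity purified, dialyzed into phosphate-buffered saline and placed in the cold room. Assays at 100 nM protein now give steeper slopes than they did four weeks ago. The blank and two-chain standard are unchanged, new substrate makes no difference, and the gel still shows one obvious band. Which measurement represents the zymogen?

Start a new batch and add 10 mM benzamidine directly after dialysis. Immediately before each session, remove the inhibitor from one aliquot by size exclusion, assay without delay and discard leftovers. Although K158E withstands plasmin, urokinase itself appears to cleave it after residue 158 at 4 °C. A percent or two of active enzyme can escape a gel yet overwhelm intrinsic activity, so trust only fresh readings. The evidence is slim and lasting protection is unconfirmed. Plot activity against storage time, and replace any batch that climbs beyond replicate error.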